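Why should two stretches of DNA, present in equal amounts, give very different counts? When transposon insertions in plants are mapped by PCR and sequencing, one end of an insertion often outnumbers the other tenfold, probably because local sequence affects copying and alignment. Generous average depth can leave an end unseen. In general, input proportions are a poor guarantee of output proportions.

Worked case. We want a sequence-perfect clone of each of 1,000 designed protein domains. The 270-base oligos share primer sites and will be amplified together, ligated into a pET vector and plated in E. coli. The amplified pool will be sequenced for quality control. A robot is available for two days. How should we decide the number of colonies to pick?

The plan relies on one procedure to carry a thousand different sequences. If it carries some badly, the successful ones crowd the sample. Domains here behave like junctions, with colonies in place of reads, so a number based on the quality-control data would probably leave us short.

Cloning can severely distort a balanced, equal-length pool, by an unknown mechanism. Amplicon forecasts are best cases, perhaps 10 to 45 percentage points too high on the little evidence available. Scrape plates bearing many more colonies than you could pick, keep others, and sequence the plasmids with minimal amplification.

For N picks, average 1 − (1 − u·p·q)^N across all designs. Here p is the plated frequency, zero if undetected. Pilot clones supply q, the perfect fraction, and u, the fraction of pure, readable picks. Choose N from this curve. If it flattens below your target, resynthesise the missing domains as a smaller pool, because further picking will add few.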